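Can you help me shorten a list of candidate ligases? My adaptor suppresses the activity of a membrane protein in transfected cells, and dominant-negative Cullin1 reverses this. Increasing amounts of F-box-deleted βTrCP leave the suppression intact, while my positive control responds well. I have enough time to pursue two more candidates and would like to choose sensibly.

Spend that time on βTrCP first. Limited evidence shows that its dominant negative can miss real dependence at every dose despite a working control. Delete both paralogs, verify the alleles, and reintroduce each individually, since they can differ (HIV-1 Vpu mostly needs βTrCP2). In each line, divide activity without adaptor by activity with it. A drop toward one that add-back reverses establishes the requirement. Test a ligase-binding adaptor mutant alongside wild type. Their difference should vanish in the knockout, but a remaining gap may reflect other partners the mutant has lost.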